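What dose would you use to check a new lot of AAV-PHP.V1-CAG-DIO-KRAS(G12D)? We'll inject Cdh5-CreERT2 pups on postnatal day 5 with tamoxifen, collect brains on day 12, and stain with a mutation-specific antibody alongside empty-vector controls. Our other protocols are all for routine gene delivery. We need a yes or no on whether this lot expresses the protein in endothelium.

You would be taking a dose from one application into another, which matters when the two need different numbers of cells affected. For sparse arteriovenous malformations in adults, delivery habits overshoot badly: 1×10⁹ genome copies makes nearly sixty lesions, where 3×10⁷ makes about two.

Your pups may well start developing many lesions, but you are asking only whether the protein appears. Extra lesions cannot turn that yes into a no, and more transduced cells make it easier to find. Scale down in the ordinary way to 1×10⁹ copies per pup, collect on day 12, and compare the staining with your controls.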